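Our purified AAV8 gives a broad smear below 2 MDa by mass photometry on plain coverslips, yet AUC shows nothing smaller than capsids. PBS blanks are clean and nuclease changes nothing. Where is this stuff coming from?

My best bet is that the smear comes from intact capsids that aren't sticking properly to the glass. Mass photometry assumes that each particle lands once and stays put. AAV8 in PBS often lets go of bare glass, and these brief contacts probably give partial signals that the software reports as smaller particles. That would explain the lack of a nuclease effect and the AUC result. It also explains the clean blanks, which can't reproduce a background that needs capsids.

Look at the ratiometric movies you already have. Proper landings are round, dark spots that appear once, whereas poor binding gives streaks, flickering spots and bright unbinding events. Plot the histogram with negative masses included, since a matching smear between −2 and 0 MDa is a strong clue. Count events in mirrored positive and negative capsid windows and calculate unbinding/(binding + unbinding). Values approaching 0.5 mean reversible contact, and values near zero mean sticking. Don't assume that subtracting the negative side will correct the smear.

Then run the same dilution on plain and poly-L-lysine-coated glass. Sandwich about 7 µL of 0.01% poly-L-lysine between two clean coverslips for 30 seconds, separate them, rinse well with ultrapure water and blow dry. Use about 1e11 particles/mL, and run a blank and calibrant on the coated surface too. If the smear and unbinding fall together while the capsid peaks hold or grow, you have your answer. APTES-coated glass is a good alternative if polylysine gives too much background.

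If the smear persists, try a threefold dilution, since overlapping landings can be fitted badly. Next, check your formulation buffer at the same dilution as the sample, because a PBS blank won't reveal background from surfactant or other excipients.

The remaining possibility is a little real protein or capsid debris. AUC can miss species that contribute very little absorbance, so check that your run included 230 nm as well as 260 nm. Pass some sample through a rinsed 100 nm filter only if you also see large debris; otherwise, collect the capsid peak from SEC and remeasure it. Real contaminants should be depleted, while a landing artefact will follow the capsids.

With nothing sedimenting more slowly than capsids, treat the smear as background and don't report it as an impurity. It can also spill into the empty window, so recheck any empty/full ratios on coated glass, ideally beside a verified full-only control.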